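A zebrafish biologist who sees a pacemaker reporter glowing across more of the heart will naturally assume that the pacemaker has grown. Yet in one double mutant, that tissue is missing. Much of the glow comes from cells of the heart's outer coat, which also express the reporter and accumulate in the atrial wall.

Any label can mislead in this way when the mix of cells around its target changes.

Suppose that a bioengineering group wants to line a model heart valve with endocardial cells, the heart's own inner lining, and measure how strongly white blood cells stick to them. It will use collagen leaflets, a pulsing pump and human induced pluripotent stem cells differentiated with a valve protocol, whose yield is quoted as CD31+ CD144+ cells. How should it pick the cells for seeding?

The quoted yield equates a label with an identity, and whatever shares that label will be taken for the target. Like the fish's outer cells, vascular endothelial cells in these cultures pass the test. Seeded on the leaflets, they would have their stickiness recorded as endocardial.

A microscopist can check where a cell sits, but dissociated cells need additional surface markers. The group should sort live CD144+ cells, seeding those that are LEPR+ CLDN5− and excluding the CLDN5+ vascular ones. Selecting for NPR3, the familiar chamber marker, would throw valve cells away. The method has a short track record, so begin with a pilot, using antibodies to extracellular sites and known vascular cells to prove that the CLDN5 stain works.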